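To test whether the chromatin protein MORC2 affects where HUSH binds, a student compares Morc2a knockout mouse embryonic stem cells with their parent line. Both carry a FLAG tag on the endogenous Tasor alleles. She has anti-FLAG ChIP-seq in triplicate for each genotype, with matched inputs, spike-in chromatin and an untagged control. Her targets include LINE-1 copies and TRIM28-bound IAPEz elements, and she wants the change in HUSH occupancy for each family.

Start from what the antibody collects. ChIP signal sums every chromatin-bound pool of the precipitated protein. For MPP8, that includes a HUSH pool and an independent pool, prominent at TRIM28-bound LTRs. Growth of the second can conceal loss of the first, even at true targets, which is why an MPP8 experiment needs TASOR measurements and a split by TRIM28.

Here the FLAG tag is on TASOR, the defining subunit, and it was measured in both genotypes. Independently bound MPP8 contributes no term to this signal, including at IAPEz. The ordinary ratio therefore answers the question.

To derive it, write the background-corrected count at an element as C = k × a × T. Here T is TASOR occupancy, a describes how readily that element is recovered and mapped, and k describes the sample's overall recovery and sequencing depth. With equal spike-in added per cell, the spike-in count S is proportional to k. Dividing C by S removes k, and comparing the same element across genotypes removes a:

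log2[T(knockout)/T(parent)] = log2[(C/S)(knockout) / (C/S)(parent)].

The procedure follows directly.

1. Align all libraries with the same rule for multimapping reads, so that a stays comparable.

2. Call peaks against input, discard those found in the untagged control, and merge the rest into one set for both genotypes. Do not require H3K9me3, which many TASOR sites lack.

3. Count reads in those regions, account for background, and scale each sample by its spike-in.

4. Calculate the log2 ratio and estimate its uncertainty from the replicates. Summarize LINE-1 and IAPEz separately, as the question requires.

5. Immunoblot for FLAG to see whether any change in binding accompanies a change in TASOR abundance.

A value of −1 means that occupancy has halved. The student can report these ratios as changes in HUSH occupancy without profiling another subunit.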